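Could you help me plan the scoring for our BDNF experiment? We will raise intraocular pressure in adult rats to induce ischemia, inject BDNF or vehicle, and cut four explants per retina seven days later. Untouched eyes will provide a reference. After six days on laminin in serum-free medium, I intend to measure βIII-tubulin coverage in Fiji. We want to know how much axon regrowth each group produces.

Add GFAP and a nuclear dye, and score individual axons. Ischemic, injected retinas give more glial outgrowth, with dozens of tubulin-positive glia per explant compared with a scattering from untouched eyes. Coverage could therefore overstate regrowth, by a margin nobody has established. On blinded images, draw a ring 200 µm out from the whole tissue border and count the tubulin-positive, GFAP-negative fibers crossing it. Follow axons along glia by eye, as blanket GFAP removal would discard them. The support for this is practical use, rather than formal comparison with coverage. Report axon counts as your outcome, with glia listed separately.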